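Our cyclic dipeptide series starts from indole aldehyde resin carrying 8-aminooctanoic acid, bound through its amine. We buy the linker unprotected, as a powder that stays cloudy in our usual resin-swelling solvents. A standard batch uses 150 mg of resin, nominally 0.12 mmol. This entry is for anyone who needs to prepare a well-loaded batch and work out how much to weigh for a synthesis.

1. Dissolve 20 equivalents of linker in 7.5 mL of glacial acetic acid. This avoids making a soluble ester.
2. Combine with the resin, 5 mL of anhydrous methanol and 5 g of 3 Å sieve pellets, which remove water to favor the imine. **Do not substitute trimethyl orthoformate.** Although it suits acid, expect roughly threefold lower loading. That estimate is thinly supported, so compare both when changing linkers.
3. Shake at 37 °C for 18 hours to allow condensation.
4. Decant from the pellets before reducing, rinsing them with the supernatant to retrieve trapped resin.
5. Fix the linkage with 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol (18 hours, room temperature). Vent in a hood because of hydrogen and HCN, and collect liquids as cyanide waste.
6. Wash thoroughly with methanol and dry, since dust lowers apparent loading.
7. Protect with Fmoc-OSu/DIPEA (3/9 equivalents, DMF, 2 hours), wash and dry. Treat a weighed sample with piperidine and read absorbance at 301 nm (1 cm). Loading in mmol/g equals absorbance × mL × dilution/(7.8 × mg). Divide your scale by this to obtain the resin mass.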